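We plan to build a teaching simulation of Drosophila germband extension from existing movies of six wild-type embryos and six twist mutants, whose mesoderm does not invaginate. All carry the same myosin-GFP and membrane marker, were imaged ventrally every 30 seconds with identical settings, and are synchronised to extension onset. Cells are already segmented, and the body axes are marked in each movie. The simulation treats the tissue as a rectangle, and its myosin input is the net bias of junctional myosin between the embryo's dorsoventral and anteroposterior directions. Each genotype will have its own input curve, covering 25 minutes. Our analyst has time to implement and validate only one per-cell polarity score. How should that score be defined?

The simulation needs the net difference in junctional myosin between two fixed embryonic directions, and those directions are already marked. A polarity magnitude would count a cell polarised along either axis as positive, and would turn noise into apparent bias. If twist cells are less well aligned, it could hide the very difference being taught. So I want a signed score.

The segmentation supplies outlines, but it also brings cell shape into the measurement. Mesoderm invagination pulls on neighbouring cells, so I expect early wild-type cells to be more stretched dorsoventrally than mutant ones. Summing fluorescence by direction would make a stretched cell with uniform myosin look polarised. Fitting intensity against junction orientation, with an intercept, avoids that.

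The GFP also lights up medial myosin, but a narrow band along each junction should exclude most of it. The membrane marker tempts me to take a ratio, though it would add its own noise and report membrane folding too. Illumination bleaches the GFP, but identical settings and division by each cell's mean should largely handle that. Synchronising to onset removes any absolute delay, which is harmless for curves starting there.

Ventral imaging matters more, because uninvaginated mesoderm stays in view in the mutants. Including it would dilute their curve, so both curves should come from comparable ectoderm.

I would fit each cell's background-subtracted junctional intensity, sampled evenly along its outline, to a constant plus the cosine and sine of twice the junction's angle from the dorsoventral axis. The score is the signed cosine coefficient divided by the constant, positive when dorsoventrally running junctions are enriched. I would average it over ectodermal cells within each embryo, then across embryos. For validation, I would paint uniform and known polarised signals onto real outlines from both genotypes and confirm that the fit recovers them. I am confident that this matches the input the simulation needs.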